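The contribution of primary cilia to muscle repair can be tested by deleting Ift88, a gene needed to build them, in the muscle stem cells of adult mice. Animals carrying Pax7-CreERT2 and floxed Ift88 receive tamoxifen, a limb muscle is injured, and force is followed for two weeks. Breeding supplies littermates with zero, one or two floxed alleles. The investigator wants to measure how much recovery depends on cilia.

Most investigators first compare flox/flox animals with all their remaining littermates, assuming that one working allele is enough. In these cells, however, deleting a single Ift88 allele can lower ciliation and impair regeneration. Cre-positive heterozygotes are a partial-loss group, and they pull the control mean toward the knockout mean.

If they make up a fraction p of controls and have a fraction h of the knockout deficit, the observed effect equals the true effect multiplied by (1 − ph). For illustration, p = 2/3 and h = 0.5 remove a third of the effect, so each group needs about 2.25 times as many mice.

The proper controls are therefore Pax7-CreERT2/+; Ift88 +/+ littermates that also receive tamoxifen. Heterozygotes should be omitted or analyzed separately.

The value of h rests on little evidence. It can be estimated in any colony as (control − heterozygote)/(control − knockout), using force recovery or the percentage of ciliated stem cells per mouse. Failure to reach significance with a few animals is no reason to merge the groups.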